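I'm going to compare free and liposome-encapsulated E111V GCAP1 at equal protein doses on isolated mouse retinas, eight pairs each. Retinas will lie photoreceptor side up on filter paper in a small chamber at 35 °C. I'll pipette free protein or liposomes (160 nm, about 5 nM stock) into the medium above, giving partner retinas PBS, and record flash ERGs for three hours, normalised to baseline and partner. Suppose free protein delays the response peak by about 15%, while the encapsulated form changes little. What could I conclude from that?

The retinas lie photoreceptor side up, which matters if you are wondering whether the filter paper could trap the liposomes. To hide an effect, the paper would have to stand between them and the rods, or strip most of them from the bath. Here it is under the ganglion cell side, so liposomes added from above reach the outer segments directly. The exposed margins might bind a few, but 160 nm particles diffuse only a few tenths of a millimetre in three hours, and a small piece of paper has little capacity against a stock containing roughly millimolar lipid. Trapping is not a credible explanation.

Provided the difference is consistent across pairs, you could conclude that free E111V GCAP1 slows the flash response and, at this dose, is more effective than the encapsulated form over three hours. The likely reason is that the liposomes make less active protein available inside the outer segments in that time, through slower uptake or release. That conclusion applies to acute delivery and leaves longer exposures open.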